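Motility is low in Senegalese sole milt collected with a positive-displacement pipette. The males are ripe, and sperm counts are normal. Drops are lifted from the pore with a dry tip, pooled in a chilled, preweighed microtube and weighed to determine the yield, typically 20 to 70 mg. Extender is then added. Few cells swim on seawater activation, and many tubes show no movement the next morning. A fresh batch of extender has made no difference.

The likely cause is the wait before dilution. Stripped sole milt almost always carries urine, which appears to activate sperm prematurely. Damage accumulates during pooling and weighing, just as it does in a dry syringe, and extender added later cannot undo it.

To correct this, put 80 µL of modified Leibovitz extender in the tube and weigh it before handling the fish. Take up some of that extender in the pipette tip, leaving room for milt and keeping liquid at the opening. Aspirate each emerging drop directly into it, return the contents to the tube and mix gently. Include drops containing urine, since they hold usable sperm.

Reweigh when stripping is finished. The gain is the yield, with 1 mg corresponding to roughly 1 µL. Bring the total extender to four times the milt volume, set the tube over ice and refrigerate at 4°C.

To confirm the fix with your equipment, collect both ways from the same males in alternating order, and compare fresh and stored motility. Some decline within hours is still normal.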